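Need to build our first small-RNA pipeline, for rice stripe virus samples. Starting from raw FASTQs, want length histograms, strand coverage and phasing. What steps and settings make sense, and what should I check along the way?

I'd use cutadapt, Bowtie 1 and samtools.

1. Trim the kit's adapter and any randomised bases, keeping 18 to 30 nt. Most reads should contain adapter.
2. Align to host and all four viral segments (-v 1 -a --best --strata), excluding host matches from viral counts. Weight multimappers fractionally, since segment ends are conserved.
3. Plot lengths by strand. Expect viral peaks at 21 to 22 nt, and host peaks at 21 and 24 in rice.
4. Plot strand coverage per million mapped reads, checking that mocks are nearly empty. Don't deduplicate without UMIs.
5. Score 21-mer 5′ positions modulo 21 in windows of about ten cycles, correcting antisense reads for the 2 nt overhang. Repeat for 22-mers modulo 22.

Recheck phasing after removing the biggest hotspot, which can mimic it.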